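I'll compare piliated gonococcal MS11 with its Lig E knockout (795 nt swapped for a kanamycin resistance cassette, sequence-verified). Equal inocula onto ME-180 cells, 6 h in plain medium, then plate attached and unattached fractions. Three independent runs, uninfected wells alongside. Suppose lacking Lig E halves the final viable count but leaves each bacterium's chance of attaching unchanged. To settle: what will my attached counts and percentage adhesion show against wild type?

The attached count reflects both how many viable bacteria are present and how likely each is to attach. If wild type ends with N viable bacteria and a fraction p attached, it yields pN attached colonies. The knockout yields pN/2 from a total of N/2, so the viability difference cancels in the ratio. That cancellation requires the denominator to be attached plus unattached counts from the same well at 6 h. Dividing by the equal starting inocula would leave the twofold deficit in place and mimic an adhesion defect.

Besides lacking Lig E, the mutant carries a resistance cassette, which could impose a burden or affect neighbouring genes. To shift the percentage, it would have to change piliation or another surface property appreciably. A cytoplasmic resistance enzyme has no obvious route to that, neither strain meets kanamycin during the assay, and attachment probability is stipulated to be unchanged. Complementation would help assign the viability defect to Lig E, but the cassette does not alter this prediction.

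Piliated gonococci also form clumps, so attached microcolonies may be undercounted more than free bacteria. This can bias the absolute percentage, but it creates a strain difference only if the strains disperse or survive recovery differently. Nothing given suggests a substantial difference, so identical lysis and vortexing, with washes included in the unattached fraction, should leave the comparison intact.

The knockout should therefore give about half the wild-type attached count, half the unattached count, and the same percentage adhesion. For illustration, wild type might give 2 million attached out of 10 million and the knockout 1 million out of 5 million, both 20%. The lower attached count would reflect reduced growth or survival, with no defect in adhesion.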